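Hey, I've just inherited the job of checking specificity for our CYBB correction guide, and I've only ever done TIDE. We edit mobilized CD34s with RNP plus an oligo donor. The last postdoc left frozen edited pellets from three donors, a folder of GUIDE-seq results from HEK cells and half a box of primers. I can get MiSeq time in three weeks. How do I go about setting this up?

I'd run targeted amplicon sequencing on all three donors, covering both GUIDE-seq hits and computationally predicted sites. GUIDE-seq in HEK cells can miss sites that RNP edits in CD34s, so clean results at its hits alone won't establish specificity. First confirm that those data used your exact guide and Cas9, and find unedited DNA from each donor, which you need to separate editing from variants and noise.

This week, search with COSMID or CRISPOR, starting with up to three mismatches. Combine those predictions, even ones negative in HEK cells, with the credible GUIDE-seq hits and CYBB itself, expecting dozens of sites. Order adapter-tailed primers for 200 to 250 bp amplicons centered on each cut, keeping the CYBB primers outside the oligo donor sequence. Old TIDE primers usually give products that are too long.

In week two, extract DNA and test the primers on spare control DNA. In week three, amplify 100 to 200 ng per site with a proofreading polymerase for about 25 cycles, index for eight more, then bead-clean and pool. Run paired 150-base reads with 10 to 20% PhiX, aiming for 50,000 reads per site per sample. If DNA is scarce or the list is long, multiplexed rhAmpSeq is better, but order it now.

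Analyze with CRISPResso2, scoring correction and indels separately at CYBB. Repeat any off-target showing cut-site indels above roughly 0.1% and clearly above its control. If confirmed, try high-fidelity Cas9 and resequence, checking that correction holds. Report how you chose sites and your detection limit. Amplicons miss large deletions and translocations, so for preclinical work add ddPCR or long reads, plus CAST-seq.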